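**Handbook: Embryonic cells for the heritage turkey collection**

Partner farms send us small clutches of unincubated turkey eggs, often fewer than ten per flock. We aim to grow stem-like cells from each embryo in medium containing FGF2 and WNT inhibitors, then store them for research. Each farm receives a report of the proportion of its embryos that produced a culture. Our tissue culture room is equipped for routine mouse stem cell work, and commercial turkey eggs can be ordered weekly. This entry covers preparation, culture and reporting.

The share of embryos that yield colonies reflects the feeder as well as the embryos. With chicken cells in this medium, STO mouse fibroblasts support most embryos, whereas the primary mouse embryonic fibroblasts (MEFs) used in mouse work support around one in ten. That knowledge is limited to one laboratory and breed, and turkey may behave differently.

1. **Start with STO, and check it against MEFs using commercial eggs.** Settle inhibitor doses at the same time. Feeder choice can cost a whole clutch, and combining inhibitors does not rescue chicken cells on MEFs.
2. **Prepare a large feeder stock.** Expand STO in DMEM with 10% fetal bovine serum, expose to 10 µg/mL mitomycin C for two hours to halt division, wash, and freeze. One tested batch should cover all passages.
3. **Thaw feeders the previous day** into 24-well plates coated with 0.1% gelatin, so that they can spread.
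4. **Seed each area pellucida separately** after gentle pipetting, to preserve its identity. Include IWR-1, XAV-939 and 4 ng/mL FGF2.
5. **Avoid mammalian additions.** In chicken, 10–20 ng/mL FGF2 harms passaging, while PD0325901 and CHIR-99021 each lower colony formation. Widespread differentiation calls for a feeder check first.
6. **Renew medium daily and passage after two to three days.** Give five to seven minutes in Accutase, then replate on fresh STO in 12-well plates for more room.
7. **Report positive embryos divided by seeded embryos.** Positive means flat colonies whose cells have large nuclei and prominent nucleoli.
8. **Verify the cells**, since appearance can mislead. Assess POUV, SOX2, NANOG and SSEA-1 beside fresh turkey blastoderm, expecting weaker gene expression in culture. Look for three germ layers in embryoid bodies.
9. **Freeze promptly and thaw a test vial**, because growth may end within several passages. Tell farms that these tests do not show the cells could restore a flock.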